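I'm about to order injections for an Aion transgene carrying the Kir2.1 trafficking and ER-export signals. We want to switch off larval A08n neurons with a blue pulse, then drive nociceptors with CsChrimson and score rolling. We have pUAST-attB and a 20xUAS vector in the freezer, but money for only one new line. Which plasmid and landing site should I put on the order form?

Most people would pick 20xUAS for maximum silencing. At that level, however, Aion with these signals impairs the nociceptive response before any blue pulse. Blue light inhibits it further, so the experiment still looks successful.

Order pUAST-attB at attP2, since its five UAS repeats suffice for silencing. When the line arrives, compare unactivated, retinal-fed larvae with driver-only and effector-only controls. If they differ, exclude stray light, close Aion with 595 nm light and retest, trying lower expression only if the difference persists. Once baselines match, confirm inhibition and recovery and begin your experiments.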